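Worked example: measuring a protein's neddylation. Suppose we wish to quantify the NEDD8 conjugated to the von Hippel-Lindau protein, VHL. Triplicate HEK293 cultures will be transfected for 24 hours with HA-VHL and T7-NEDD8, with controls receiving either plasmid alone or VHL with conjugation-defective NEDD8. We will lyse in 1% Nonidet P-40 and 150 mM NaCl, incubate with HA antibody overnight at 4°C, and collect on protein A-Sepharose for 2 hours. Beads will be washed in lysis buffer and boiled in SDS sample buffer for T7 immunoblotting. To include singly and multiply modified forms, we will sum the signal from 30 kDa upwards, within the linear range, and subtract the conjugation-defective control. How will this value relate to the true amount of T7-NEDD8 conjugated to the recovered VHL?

The T7 blot detects tagged NEDD8 on any protein recovered with the beads, so we must ask whether VHL brings down other neddylated proteins. VHL binds elongins B and C and cullin-2 in a stable complex that survives 1% Nonidet P-40 and 150 mM NaCl. Cullins are the cell's main NEDD8 substrates, so this contribution could rival or exceed that of VHL itself.

Neddylated cullin-2 runs at roughly 95 to 100 kDa, inside the summed region. Conjugation-defective NEDD8 labels neither protein, so subtracting that control leaves the cullin signal in place. The single-plasmid controls also lack it.

To isolate VHL's own modification, we should boil the cells in about 1% SDS with N-ethylmaleimide, dilute tenfold, and then immunoprecipitate. This separates binding partners while preserving covalently attached NEDD8. An HA blot can confirm the matching shifted bands.

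As designed, the value will overestimate the T7-NEDD8 conjugated to VHL, probably substantially, because it includes NEDD8 on co-precipitated cullin-2.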